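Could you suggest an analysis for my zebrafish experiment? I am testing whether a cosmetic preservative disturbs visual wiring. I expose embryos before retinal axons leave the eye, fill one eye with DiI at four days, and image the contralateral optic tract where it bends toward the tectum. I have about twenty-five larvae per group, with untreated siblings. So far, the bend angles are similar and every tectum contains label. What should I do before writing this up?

Measure how much of the tract continues past that bend. Many axons can stop at a choice point while their neighbors turn correctly and label the tectum, leaving both of your scores unchanged.

1. Confirm that most control axons have arrived. Use controls to define the bend, the tract edges and a search region that excludes normal branches and terminal arbors.
2. Working blind, measure the width perpendicular to the tract at the bend (W1) and at its widest point beyond (W2).
3. Compare W2/W1 between groups, including every well-filled larva. Enter zero when axons reach the bend but none continue, and count tracts that fall short of it separately.
4. If exposure lowers the ratio, check that W2 shrank and that endings collect at the bend. A swollen W1 also lowers it, and scattered endings suggest slow growth.

This approach comes from a single turn in Xenopus, so check that your controls give consistent ratios. If branching leaves no compact stretch, trace individual axons instead. Keep reporting angles, and do not translate width into a percentage of stalled axons.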